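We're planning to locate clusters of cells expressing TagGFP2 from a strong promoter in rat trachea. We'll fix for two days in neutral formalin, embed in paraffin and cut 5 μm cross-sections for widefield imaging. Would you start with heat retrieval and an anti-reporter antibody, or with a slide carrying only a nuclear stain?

The antibody route presumes that preparation destroys your direct readout, but detectable features often outlast the cells that bear them. Bacterial capsules, for example, can still bind polyclonal antibodies after formaldehyde treatment that might be expected to spoil them. Your clusters may similarly keep enough fluorescence to show, in which case you'd spend two days replacing a usable signal.

I'd begin with the nuclear stain. Strongly expressed TagGFP2 and mScarlet can stay visible in mouse lung processed this way. For rat trachea that's only a suspicion, particularly as labs disagree about other tissues and reporters. Dewax a known positive, rehydrate, mount with DAPI and image against reporter-negative trachea. Immunostain the adjacent section. If the clusters match, carry on directly, keeping antibodies for weak or empty slides.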